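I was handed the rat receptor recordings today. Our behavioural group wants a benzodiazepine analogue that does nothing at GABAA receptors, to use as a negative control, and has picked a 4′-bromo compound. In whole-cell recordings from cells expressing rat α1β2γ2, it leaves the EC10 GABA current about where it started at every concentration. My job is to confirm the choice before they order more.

I only know the net effect so far. With that 4′ halogen, classical-site potentiation might be balancing inhibition elsewhere, although the precedent is slim. I'll block the classical site with 3 µM flumazenil and repeat the whole 1–3000 nM curve alongside an unblocked one, in at least four independent experiments. My key ratio is I(GABA + flumazenil + compound) / I(GABA + flumazenil), corrected against time-matched controls so rundown cannot fool me. If it declines with concentration and its plateau's confidence interval lies below 1, I can't approve this compound as inert.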